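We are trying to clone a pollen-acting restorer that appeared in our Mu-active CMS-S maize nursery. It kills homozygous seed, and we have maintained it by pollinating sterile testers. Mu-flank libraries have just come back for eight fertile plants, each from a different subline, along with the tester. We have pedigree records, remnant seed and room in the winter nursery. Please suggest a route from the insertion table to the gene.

Begin with every nontester insertion present in at least seven plants, and keep the sevens even if you find eights. Your maintenance crosses rewarded any new restoring mutation, so a subline could have switched restorers without ever looking different. More sequencing would not reveal an insertion it no longer carries.

With a provisional 4% independent exception rate, insisting on eight loses the gene about 28% of the time, while accepting seven cuts that to about 4%. The rate is not well established, so genotype larger families and widen the allowance if needed.

Next, lay the absences on your pedigree. Several within one branch may represent a single event and should be counted once.

This winter, cross PCR-verified noncarriers with CMS-S heterozygotes for the original restorer. Sound kernels indicate a nonallelic restorer and do no harm to the candidate. Roughly half defective kernels weigh against it.

Also pollinate carriers with a normal-cytoplasm nonrestorer and score recombinants for half starch-filled pollen to resolve linked insertions. Finish with independent alleles that both restore fertility and fail to complement the seed lethality.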